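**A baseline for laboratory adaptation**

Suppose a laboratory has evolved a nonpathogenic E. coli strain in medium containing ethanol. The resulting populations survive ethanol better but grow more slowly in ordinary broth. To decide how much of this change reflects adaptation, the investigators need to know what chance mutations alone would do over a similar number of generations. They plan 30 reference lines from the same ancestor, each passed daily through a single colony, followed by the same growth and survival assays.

Most people would choose a colony at random, touch its center and restreak. This can build the very traits under investigation into the baseline. The starved center is thought to favor endurance, and lines repeatedly taken from it tend to grow more slowly and withstand stress better than lines taken from the edge. The reference lines would drift toward the adapted populations' traits, and real adaptation could be dismissed as chance. Edge sampling distorts the baseline the other way by favoring rapid growth.

A sound baseline draws each founder from the colony as a whole. Mark a point on the uninoculated plate, and later locate the isolated colony nearest to it. At a constant age, remove that colony entirely, including its outer border, without contacting any other. Vortex it in 1 mL of sterile phosphate-buffered saline until no aggregates remain, so that a cell's former position no longer affects its prospects. Spread the suspension promptly, using a dilution previously found to give distinct colonies.

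At intervals, determine the viable cells per colony, N, by dilution plating. A transfer spans roughly log₂N generations, and the comparison with the adapted populations should be made per generation.

The baseline will still contain somewhat too many beneficial mutations and too few harmful ones, because cells compete as each colony grows. Estimates of this excess depend on the model. Assess it by simulating growth to N and the draw of one random founder over the actual number of transfers, both with and without effects on growth. Compare the simulated and observed mean fitness, variance among lines and fraction of lines surpassing the ancestor. State the range of mutation rates and beneficial fractions consistent with the data, and obtain mutation counts by sequencing.

The effect of sampling position has been little studied across strains and media. If reference lines were already picked from one region, name that region and measure their stress survival against the ancestor before relying on them.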